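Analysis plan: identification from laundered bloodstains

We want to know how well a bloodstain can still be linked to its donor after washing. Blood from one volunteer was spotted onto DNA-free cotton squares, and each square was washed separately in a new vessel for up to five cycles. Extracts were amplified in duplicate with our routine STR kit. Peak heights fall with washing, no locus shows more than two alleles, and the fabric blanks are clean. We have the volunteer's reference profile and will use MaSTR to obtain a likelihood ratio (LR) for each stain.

We will report the sub-source result, which MaSTR calls the Simple LR, in the ordinary way.

That figure needs caution when a model contains several unknown contributors. It multiplies locus results without tracking contributor position, which probably lets a person fit different components at different loci. With one contributor too many, it can exceed 1 for people who left no DNA. Such mixtures call for the Overall LR, labelled "sub-sub-source", which averages whole-profile LRs over positions.

Our stains contain one person's blood, and the profiles and blanks agree with that. There is only one position to occupy, so the average has a single term and both calculations reduce to the same product across loci. Comparing them over a range of contributor numbers would add nothing.

The analysis will proceed as follows.

1. We will review each electropherogram at the validated analytical threshold and handle artefacts under the standard procedure.
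2. We will analyse each profile with one contributor, using the model validated for our kit. A lone weak peak will not be assumed to be homozygous, because its partner may have dropped out.
3. We will compare the proposition that the volunteer is the source with the proposition that an unknown, unrelated person is the source. Allele frequencies and the coancestry setting will stay fixed throughout.
4. We will repeat each software run and investigate disagreements larger than about tenfold.
5. We will analyse the duplicate amplifications separately and show both. In weak extracts, different dropout can move the LR far more than rerunning the software does.
6. We will plot log10 LR against the number of washes, listing stains with no interpretable profile so that failures remain visible.

The report will state the propositions, the software version and the LR for each amplification, and its conclusions will be limited to single-source stains.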